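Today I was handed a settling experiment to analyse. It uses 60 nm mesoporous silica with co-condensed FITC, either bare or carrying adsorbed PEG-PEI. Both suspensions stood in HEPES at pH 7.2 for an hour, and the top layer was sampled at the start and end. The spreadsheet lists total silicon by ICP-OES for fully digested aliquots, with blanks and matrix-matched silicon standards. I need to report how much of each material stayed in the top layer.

This pairing of dye and coating would worry me if the amounts came from fluorescence, since PEG-PEI can strongly dim FITC-silica in neutral buffer. These numbers are elemental silicon measurements, though, and the dye's brightness plays no part in them. One silicon calibration therefore serves both materials, and I need no brightness correction.

I'll calculate concentration as (signal − blank)/slope, apply the dilution factors, and divide each final concentration by its starting value. Then I'll compare those fractions directly. The material with the higher fraction stayed in the top layer better.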